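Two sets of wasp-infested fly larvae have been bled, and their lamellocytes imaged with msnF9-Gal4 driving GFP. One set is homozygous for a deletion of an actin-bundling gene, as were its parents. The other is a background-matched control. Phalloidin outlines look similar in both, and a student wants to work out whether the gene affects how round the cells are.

A cell's shape depends on the protein it still contains. Under RNAi, a late driver can leave old protein behind, so a normal outline may mislead. That is the reason to choose the early-acting Tep4-Gal4 for lamellocyte knockdown.

These larvae and their mothers lack the gene, however, so there is no protein to deplete. The driver merely labels cells, and msnF9-Gal4 serves well.

Proceed with the ordinary comparison. A circle satisfies perimeter² = 4π × area, so 4π × area / perimeter² equals one and falls with irregularity. Compare larval averages between genotypes. Closely matching values indicate little effect on roundness.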